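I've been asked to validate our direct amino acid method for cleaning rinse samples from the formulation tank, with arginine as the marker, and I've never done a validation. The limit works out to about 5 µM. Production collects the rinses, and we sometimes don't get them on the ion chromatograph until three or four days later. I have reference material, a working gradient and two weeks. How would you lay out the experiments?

I would start the sample stability study first, because the three or four day wait is your biggest risk and cannot be compressed. Microbial growth or adsorption could remove arginine and make a dirty tank pass. With amperometric detection, a clean tank could also fail: unwashed glass vials can add a peak at arginine's position that grows over days, even refrigerated, to a sizable fraction of your limit. Use polypropylene vials throughout, and test production's bottles, since the effect may vary between containers.

On day one, get a short protocol with acceptance criteria approved by QA, following ICH Q2 and your site procedure, and confirm that the limit applies to the rinse as collected. The criteria below are typical starting points.

On day two, spike real blank rinse at 5 µM in production's bottles and in polypropylene. Test triplicates immediately and after one, three, four and seven days, both refrigerated and at room temperature, against fresh standards. Aim for 90 to 110% of the initial result. Store and test water blanks in each bottle and vial type on the same schedule, because added signal can hide real loss. Their apparent arginine should stay below 0.25 µM, or 5% of your limit. Freeze a parallel set as your fallback, and check stock and autosampler stability alongside.

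During the rest of week one, test specificity with water, blank rinse, bottle blanks, cleaning agent and other formulation ingredients. Arginine elutes near the void, so detergent interference is a real possibility and needs fixing before you continue. Run standards at 0.5, 1, 2.5, 5, 7.5 and 10 µM, requiring back-calculated values within 10%, or 20% at the bottom. Confirm a quantitation limit around 1 µM with six preparations, and check carryover after the top standard.

Next, prepare spiked rinses in triplicate at 2.5, 5 and 7.5 µM, with six at the limit. Aim for 90 to 110% recovery and an RSD of 5% or less. In week two, have another analyst repeat the six with fresh eluent, and try small changes in hydroxide strength and temperature.

Unless rinse recovery is already established, dry known amounts onto coupons matching the tank surface and mimic production's rinse. At least 70% recovery is a common target, with correction as your procedure requires.

Keep the last two days for repeats and the report. Write the proven container, hold time and temperature into production's sampling instructions, and bracket routine samples with 5 µM checks to catch electrode drift.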